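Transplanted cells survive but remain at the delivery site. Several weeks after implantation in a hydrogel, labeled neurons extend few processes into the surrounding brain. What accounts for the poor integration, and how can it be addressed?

Most likely the hydrogel is confining them, although scarring can look similar. Neuronal cell bodies normally stay put, so judge integration by outgrowth. Stain for your graft label and GFAP, and see where fibers stop.

- If they stop within the gel, it is probably too dense or nonadhesive. Use less of a soft (below about 1 kPa), degradable gel containing laminin.
- If they stop at a GFAP-rich rim, suspect scar. Use a finer needle, inject slowly, and consider chondroitinase ABC.
- If neither barrier is evident, the neurons may be immature. Human cells often need three to six months.

Immunostain the reporter first, since native fluorescence misses thin axons. Next time, include a group without gel. If that also fails, try younger donor cells matched to the target region.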